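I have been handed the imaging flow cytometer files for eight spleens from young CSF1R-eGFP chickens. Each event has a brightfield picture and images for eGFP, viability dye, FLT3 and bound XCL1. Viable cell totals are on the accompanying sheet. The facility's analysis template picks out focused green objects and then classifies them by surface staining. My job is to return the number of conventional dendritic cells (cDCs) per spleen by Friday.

A quick run of that template would come out roughly 20% low, and every picture in the gallery would still look convincing. The missing cDCs have normal surface CSF1R but little or no eGFP. That is a property of the transgene, so photographing the cells does not cure it.

I will rebuild the template to find focused single cells in brightfield, then exclude those with viability dye, since dead cells bind XCL1. All the survivors go onto a plot of FLT3 against XCL1 intensity. I will gate the distinct FLT3-high XCR1-positive cluster, using a control lacking only XCL1 for the XCR1 cutoff. Its fraction of live singlets, multiplied by that spleen's viable total, is my answer.

Afterwards I can score eGFP against a non-transgenic sample. I expect a dark minority. If there is none, I need to ask whether only green objects were saved, which would mean acquiring again. The 20% figure is thinly supported, so I will measure each bird's share and apply no blanket correction.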